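**In headspace GC-IMS of kefir, acetic acid can go undetected while aroma compounds imitate its peaks**

In headspace gas chromatography–ion mobility spectrometry (GC-IMS), one compound can give several peaks, and other compounds can together reproduce much of that pattern. On one setup with a 5%-phenyl column, ethyl acetate closely matches two acetic acid peaks, and diacetyl coincides with a third. Fermented dairy containing yeast, such as traditional kefir, can hold both aroma compounds. On that setup, the acid itself can go undetected in kefir even at about 700 mg/L, although the evidence for that figure is thin.

Matching a standard in both retention and drift time therefore risks reporting acetic acid while missing two aroma compounds. An independent assay shows that acid is in the liquid, not that it produced the headspace peaks.

The likely explanation is that the instrument is too insensitive to the acid, leaving ethyl acetate and diacetyl to supply the peaks. However, pH and matrix affect how much acid reaches the headspace, so the peaks could be partly real acid.

A workable approach is to run separate acetic acid, ethyl acetate and diacetyl standards, then test the assignment against similar samples containing at least as much assayed acid. If those samples lack the peaks, tentatively relabel only the peaks that match your own ethyl acetate or diacetyl standards.

Results differ between labs, for unknown reasons. Neither problem is inherent to 5%-phenyl columns: another such setup resolves all three compounds, and a third detects the acid in kefir at about 300 mg/L. Whether the acid is missed in other dairy isn't established.

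Check your own setup by running one sample with and without added acetic acid at matched pH, doubling the assayed level as a starting point. Peaks that do not grow are not measuring the acid, but growth alone does not exclude overlap.

If diacetyl overlaps the acid and your hardware allows, heat the drift tube, which moves diacetyl to shorter drift times, away from the acid. A temperature of 120 °C separates them where 90 °C does not, although that setting isn't established across instruments. Abundant ethanol in traditional kefir can still interfere. Rerun all three standards at the new temperature. If overlap with either aroma compound remains, or cannot be addressed by heating, a polar column is the first thing to try.

Ordinary peak matching is fine where the standards separate and the acid responds in your matrix. Until you know that, treat acid-like peaks as unassigned and report acetic acid from a separate assay.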